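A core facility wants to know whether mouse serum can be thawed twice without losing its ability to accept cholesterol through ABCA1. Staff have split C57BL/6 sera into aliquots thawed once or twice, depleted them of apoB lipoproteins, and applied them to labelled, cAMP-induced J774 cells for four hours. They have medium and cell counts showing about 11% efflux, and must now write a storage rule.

A counter records released cholesterol regardless of its route. Define efflux as 100 × medium counts / (medium + cell counts), less the corresponding serum-free blank.

Uninduced cells give U = B, where B is background transfer, largely to mature HDL. Induction adds an ABCA1 term, giving T = B + A. Provided cAMP leaves B roughly unchanged, A = T − U.

The sizes of these terms matter most. Human serum makes A substantial, but for ordinary mouse serum a reasonable forecast is A ≈ 1 percentage point, spanning 0-2, with B ≈ 10. If thawing halved A, T would slip only from 11 to 10.5, and a rule based on totals would approve damaged samples.

Staff must therefore measure T and U for every aliquot, at least in triplicate, and compare A between aliquots from the same mouse. Independent variances add, so SE(A) = sqrt(sT²/nT + sU²/nU), with s denoting standard deviation and n the number of wells. The forecast has little independent support, so a preliminary plate should establish both A and the replication needed.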